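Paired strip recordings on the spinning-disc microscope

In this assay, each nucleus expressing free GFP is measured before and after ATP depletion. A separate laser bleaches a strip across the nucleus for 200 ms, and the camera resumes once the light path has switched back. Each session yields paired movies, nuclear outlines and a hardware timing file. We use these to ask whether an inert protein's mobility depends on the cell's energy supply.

A quick fit could report that all the GFP has slowed when only a few percent has entered a slow pool. Pairing does not protect against this, and neither does using a strip. Findings on such a pool vary between laboratories, so test for it both before and after depletion.

1. Set up fast and slow pools obeying ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, where k is the bleaching rate. Start them uniformly at 1 − f and f. Use the measured outline as a no-flux boundary, because the nucleus holds a limited supply.

2. Simulate the full 200 ms and the switching delay, adjusting k to match the first strip profile. Omitting diffusion during bleaching lowers D, and that image alone cannot show how much more deeply slow molecules were bleached.

3. Sum both pools over the strip and normalise as for the movies. Include imaging losses only for uncorrected data, to avoid counting them twice.

4. Fit each condition by least squares with f = 0, since one component may suffice. Then free f and both coefficients, starting at 0.05, 50 µm²/s and 1 µm²/s, and try other starts. Keep the tail, which constrains slow movement.

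5. Average residuals across nuclei, because the early mismatch can be faint. Accept the second pool only where it removes a reproducible mismatch. If its coefficient wanders, share it across nuclei and confirm your conclusions with it fixed at 0.5 and 1 µm²/s.

6. Compare fast D and whole-nucleus, pre-bleach f separately, since they answer different questions. Resample independent sessions for confidence intervals, keeping pairs together.

7. Cross-check by fluorescence correlation spectroscopy if available. A bleaching estimate two to three times lower suggests an inadequate model.

8. Word conclusions cautiously. A good one-component fit cannot exclude a small pool, and anomalous diffusion or photophysics can imitate one. Proteins with specific binding partners require reaction-diffusion models.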